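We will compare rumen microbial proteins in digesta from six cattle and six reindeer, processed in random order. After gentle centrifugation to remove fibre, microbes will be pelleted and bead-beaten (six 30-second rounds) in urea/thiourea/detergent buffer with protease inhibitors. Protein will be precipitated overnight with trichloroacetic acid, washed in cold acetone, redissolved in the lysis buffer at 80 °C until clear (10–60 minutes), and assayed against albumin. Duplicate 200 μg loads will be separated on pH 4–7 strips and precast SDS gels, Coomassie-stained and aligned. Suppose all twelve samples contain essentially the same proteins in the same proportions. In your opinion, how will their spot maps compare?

Identical proteins give matching maps only if preparation preserves their charges. At 80 °C, urea decomposes to cyanate, which carbamylates lysines and amino termini. Roughly, converting just 0.1–1% of 7 M urea gives 7–70 mM cyanate, a plausible range over 10–60 minutes. Protein at a few milligrams per millilitre offers only about 1–3 mM lysine, so the reagent will not run out. A typical protein has around twenty lysines, and modifying just one can visibly shift its isoelectric point with almost no change in mass.

Heating until clear also makes exposure vary sixfold. Because cyanate accumulates while it reacts, the extent of modification can vary even more. Bead-beating heat is minor by comparison if tubes are cooled between rounds.

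The maps will therefore probably differ despite identical starting compositions. Spots will spread into horizontal trains towards the acidic end, with the longest-heated samples showing the greatest shifts and weakest parent spots. Duplicates will agree because they share the damage, and alignment cannot undo it. If one host's pellets dissolve more slowly, a false species difference will appear despite random processing order. Pellets should instead be dried only briefly, dissolved in fresh buffer below about 30 °C for a fixed time, and clarified by centrifugation.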